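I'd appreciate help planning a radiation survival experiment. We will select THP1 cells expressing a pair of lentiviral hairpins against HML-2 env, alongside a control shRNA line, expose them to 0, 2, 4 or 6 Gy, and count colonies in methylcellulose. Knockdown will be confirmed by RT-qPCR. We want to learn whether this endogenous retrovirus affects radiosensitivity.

First establish which families your cells have lost. In THP1, RNA from untargeted retroviral families falls with at least one pool directed at HML-2, whether or not the cells are irradiated. A sequence search does not predict this, so clean hairpin designs and reduced HML-2 would tie a shifted survival curve only to the shRNA treatment.

Extend your RT-qPCR to roughly five more expressed families, both near and distant. HERVK3, HERV9NC and HERV4 are sensible candidates because they fall with that pool. Check that no primer pair amplifies HML-2, and run controls lacking reverse transcriptase. Test three biological replicates of both lines, untreated and irradiated.

Steady levels, with confidence intervals tight enough to exclude a drop that matters, support specificity within that panel. Any decrease calls for repeating with each hairpin alone. Swap out a hairpin that lowers other families when another silences HML-2 equally well without doing so.

Run the panel before plating colonies, and if the extra decreases persist, present the curves as survival after knockdown of multiple families.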